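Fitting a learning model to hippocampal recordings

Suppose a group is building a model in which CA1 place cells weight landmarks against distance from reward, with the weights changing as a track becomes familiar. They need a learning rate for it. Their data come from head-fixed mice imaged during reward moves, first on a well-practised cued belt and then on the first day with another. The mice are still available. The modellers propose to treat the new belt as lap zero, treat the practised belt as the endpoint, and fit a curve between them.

Such a curve assumes that coding on the new belt will eventually resemble coding on the old one. Yet the two points differ in order as well as familiarity. A second environment with the same task can be dominated by goal-referenced cells even after equal practice, in which case the fitted rate describes a transition that did not occur.

The essential measurement is the second belt's own endpoint. Train on it with a fixed reward until its laps match those on the first belt, then test again. Accept only first-belt baselines recorded before any second-belt exposure, and counterbalance belt order as animals are added. Controls retested on the first belt reveal the contribution of time and repeated moves. Where numbers permit, separate cohorts make each test a first move.

A test consists of two blocks of about 100 laps, with the reward displaced by half the belt length L between them. For each cell with a reliable field in both, the peak displacement Δ gives d = min(|Δ|, L − |Δ|). The cell is space-referenced when d ≤ w, goal-referenced when d ≥ L/2 − w, and intermediate otherwise. The window w is where shifts in a fixed-reward session decline to chance, roughly 15 cm for a 180 cm belt. Random remapping contributes 2w/L to each referenced class. Tabulate all three fractions per animal, verify them with population-vector correlations at equal belt positions and equal reward-relative positions, and inspect how far goal-referenced fields extend beyond the reward.

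If the second belt approaches baseline, a familiarity term is justified and should be fitted within that belt. If the bias holds while controls stay stable, the model needs a history term. In neither case should the trained belts be pooled. Persistence rests on sparse tactile-belt evidence, is not known to be permanent, and is not found by every laboratory, so measure it locally before building it into a model.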